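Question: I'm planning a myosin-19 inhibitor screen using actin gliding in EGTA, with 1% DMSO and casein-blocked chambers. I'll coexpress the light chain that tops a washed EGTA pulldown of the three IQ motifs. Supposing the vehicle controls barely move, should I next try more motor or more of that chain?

Best answer: You're choosing ingredients by what withstands extraction, and fleeting associations disappear under that test. Cell biologists see this when the regulator YAP1 washes off chromatin while histones remain.

Your histone equivalent is the tightly bound regulatory light chain. Calmodulin probably washes away, so you'd be screening an incomplete, artificially slow motor.

Try calmodulin first. An EGTA pulldown can miss it entirely, although it seems to hold two of the three sites during full-speed gliding in EGTA. Look for it with a parallel 1 mM calcium pulldown, and regardless, titrate 0–10 µM into your usual chambers. If vacant sites are the problem, around 4 µM should raise the speed substantially. Titrate regulatory chain too, alone and with calmodulin, since an excess can undo part of that gain. Then coexpress both and screen with saturating calmodulin as the only free chain.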